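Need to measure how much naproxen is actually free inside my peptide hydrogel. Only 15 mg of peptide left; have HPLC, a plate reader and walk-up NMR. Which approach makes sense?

I'd use centrifugal ultrafiltration and HPLC. Three 200 µL gels at 1 wt% cost only 6 mg of peptide.

Set them in rinsed 10 kDa filter units, equilibrate overnight, then spin gently to collect about 20 µL, limiting network disturbance. Run on C18 with acidified water/acetonitrile, detecting at 230 nm. Filtrate concentration divided by loading concentration approximates the free fraction. Filter peptide-free naproxen at matching pH and volume too, since membrane adsorption looks like binding.

If recovery is poor, equilibrate gels under equal volumes of buffer and assay that, allowing for dilution.

For millimolar loadings, NMR of one intact gel against an external standard also works, though exchanging drug can inflate the answer. Skip the plate reader, as fibres scatter light.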